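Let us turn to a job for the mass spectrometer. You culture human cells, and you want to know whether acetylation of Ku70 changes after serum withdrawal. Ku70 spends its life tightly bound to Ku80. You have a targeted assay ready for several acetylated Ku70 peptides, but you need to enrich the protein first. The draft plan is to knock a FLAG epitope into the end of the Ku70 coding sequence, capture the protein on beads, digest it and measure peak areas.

I would move that FLAG to Ku80 and leave Ku70 exactly as the cell makes it. A terminal tag can reduce how much modification a protein carries, and no spectrometer can find an acetyl group that is not there. The yeast septin Shs1 loses much of its detectable acetylation when it carries C-terminal GFP, and apparently even when it carries a 3 kDa epitope. So the small size of FLAG is no guarantee, and neither are healthy cells or normal dimer formation.

Capture tagged Ku80 under native conditions, run the eluate on a gel, and cut out the untagged Ku70 band. Digest it, and divide each acetylated peptide's peak area by the signal from Ku70 peptides that do not get modified. Compare that ratio with and without serum.

Do we know that Ku70 minds a tag? We do not. The warning rests on blots of one protein, and a tag on the partner could have effects too. If you later need Ku70-FLAG, first check that its ratios match those of untagged Ku70.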